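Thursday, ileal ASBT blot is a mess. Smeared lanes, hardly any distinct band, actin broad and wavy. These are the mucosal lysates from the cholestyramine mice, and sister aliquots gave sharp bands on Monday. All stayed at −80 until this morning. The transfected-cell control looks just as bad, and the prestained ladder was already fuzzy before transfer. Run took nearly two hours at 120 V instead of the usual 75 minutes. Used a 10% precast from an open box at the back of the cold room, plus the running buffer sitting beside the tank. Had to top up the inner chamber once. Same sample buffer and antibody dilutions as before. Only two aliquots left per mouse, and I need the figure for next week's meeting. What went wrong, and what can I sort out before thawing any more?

My best bet is an old gel or bad running buffer, possibly with an inner chamber leak. The ladder was fuzzy before transfer and the cell control failed too, so the fault is in the run and my lysates are probably fine.

The gel is first suspect, since it could be expired, dried out or partly frozen at the back of the cold room. Reused, wrongly diluted or mismatched buffer could also explain the slow run. The top-up suggests a poor seal, which cuts the current as the level falls.

Today I'll get an in-date gel from a sealed box, remove the bottom tape and make fresh buffer to match its chemistry. I'll reseat the gasket, fill only the inner chamber and watch it for ten minutes. Then I'll run ladder and transfected-cell control at 120 V, looking for sharp bands in about 75 minutes, and transfer for a Ponceau check. If that still fails, I'll borrow another tank and power supply.

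Once the test is clean, I'll use any leftovers already in sample buffer, or thaw one aliquot per mouse and prepare enough for two gels exactly as on Monday. Running on Friday leaves time for the figure, with one aliquot untouched. Monday's blot may also do for the meeting if it covers the right groups.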